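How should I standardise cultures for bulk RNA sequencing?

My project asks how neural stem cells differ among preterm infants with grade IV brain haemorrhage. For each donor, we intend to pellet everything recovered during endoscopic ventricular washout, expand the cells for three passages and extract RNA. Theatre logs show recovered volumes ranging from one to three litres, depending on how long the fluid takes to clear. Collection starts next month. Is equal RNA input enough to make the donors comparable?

Best answer: No, because equal RNA input cannot correct for different mixtures of cells. Cultures from washout fluid have, on average, under half the CD133-positive share of those from the initial cerebrospinal fluid, even at your harvest passage. Including variable amounts could make surgical differences look like differences in stem cell gene expression.

For every donor, obtain the bloody aspirate taken before flushing starts and establish the sequencing culture exclusively from it. Grow any washings separately. Experience with these cultures is still sparse, so record CD133 by flow cytometry at each harvest.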